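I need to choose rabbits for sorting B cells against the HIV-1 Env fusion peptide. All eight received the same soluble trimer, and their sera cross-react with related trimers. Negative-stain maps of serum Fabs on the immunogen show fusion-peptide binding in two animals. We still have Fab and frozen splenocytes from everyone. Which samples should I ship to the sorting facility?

Hold the shipment, because immunogen-only maps can miss conserved gp41 responses and exclude useful donors. Choose a related, stable, native-like trimer that the rabbits never received and that conserves the fusion peptide. Complex all eight Fab samples separately with it and with the immunogen, using identical conditions and similar particle counts. Shortlist every rabbit showing fusion-peptide antibodies on either probe. How often this adds donors is poorly established, so check the remaining animals by competition ELISA before excluding them.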